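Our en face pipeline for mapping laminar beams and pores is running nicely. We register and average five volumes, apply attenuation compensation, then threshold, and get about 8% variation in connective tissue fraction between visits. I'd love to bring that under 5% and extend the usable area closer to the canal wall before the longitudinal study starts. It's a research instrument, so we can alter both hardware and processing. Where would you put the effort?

I'd put the hardware effort into polarisation-diverse detection, if you lack it. Birefringent collagen near the canal wall can make beams fade and be thresholded as pores, which averaging and attenuation compensation won't fix. Its share of your 8% is uncertain, so check first by imaging one eye at several polarisation settings. If the fraction shifts appreciably, build it, balance the reference powers and sum the two channels' intensities, |E1|² + |E2|², before compensation. Summing the complex signals instead keeps the artefact.

If little changes, acquire your five volumes through different pupil positions to see around vessel and rim shadows, then register them nonrigidly and weight by local signal.

In processing, use local thresholding, a fixed slab below the anterior laminar surface, and one visibility mask across visits. Compare back-to-back scans with fully realigned ones in about ten eyes. If realignment dominates the variation, standardising focus and pupil entry is your cheapest route towards 5%.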